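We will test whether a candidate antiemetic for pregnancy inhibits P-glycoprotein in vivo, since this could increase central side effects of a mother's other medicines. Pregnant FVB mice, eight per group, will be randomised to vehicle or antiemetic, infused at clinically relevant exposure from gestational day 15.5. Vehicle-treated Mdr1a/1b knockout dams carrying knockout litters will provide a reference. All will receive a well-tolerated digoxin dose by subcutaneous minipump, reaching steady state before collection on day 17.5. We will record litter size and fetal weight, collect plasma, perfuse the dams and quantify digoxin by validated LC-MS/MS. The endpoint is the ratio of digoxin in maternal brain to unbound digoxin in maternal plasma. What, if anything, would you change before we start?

Your concern is central side effects in the mother, so the relevant barrier is her own blood-brain barrier, and maternal brain is the right tissue. Placental P-glycoprotein would matter for a question about fetal exposure. Here, knockout litters may take up more digoxin, but that should not distort a maternal ratio measured at steady state.

The antiemetic could also change digoxin clearance or protein binding, both of which already shift in pregnancy. Dividing by measured unbound plasma concentration deals with those effects. Perfusion removes the blood that would otherwise inflate a very low brain value, and LC-MS/MS avoids the cross-reactivity that can trouble digoxin immunoassays in pregnancy.

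A much lower digoxin dose could leave control brains below quantification, although a validated assay should cover that. A much higher one could in principle saturate the pump, but toxicity should intervene long before then, so a well-tolerated dose is unlikely to hide inhibition. Raising the antiemetic dose might reveal an effect that patients would never encounter, which argues for keeping your clinical exposure.

Timing deserves a moment, because brain concentrations lag behind plasma, especially without efflux. A collection after a few hours could understate the difference, while a much longer infusion would run into delivery. With two days of exposure and steady state reached, any residual lag would mainly trim the knockout value, which should still stand far above the controls.

The response to inhibition is also curved. Losing half of the transport activity should at most roughly double the ratio, whereas losing all of it can raise the ratio many times over. A result far below the knockout could therefore still matter. Eight dams per group should reveal a doubling with ordinary variability, though a very small effect could escape.

I would start as designed. When you report it, give the fold change over wild-type vehicle with its confidence interval, so that readers can see how much inhibition remains plausible. I am quite confident that this experiment answers the maternal question you are asking.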